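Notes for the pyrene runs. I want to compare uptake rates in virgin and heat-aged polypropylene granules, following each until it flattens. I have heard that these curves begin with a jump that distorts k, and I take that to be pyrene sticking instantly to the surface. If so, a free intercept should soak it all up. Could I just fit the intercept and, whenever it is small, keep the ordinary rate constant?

No, that leans on an unproven explanation. The jump probably reflects diffusion layers developing inside the polymer, although quick, non-instantaneous surface binding could look identical. Either way, a small intercept can hide blended timescales, and blending can inflate k as much as tenfold.

I'll drop (0,0) and fit q = qe − (qe − q0)exp(−kt). Whatever q0 is, I'll also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, with initial rate r0 and relaxation time τ. If k falls substantially, I'll report the phases separately. I'll accept an aging effect only if both refits show it.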